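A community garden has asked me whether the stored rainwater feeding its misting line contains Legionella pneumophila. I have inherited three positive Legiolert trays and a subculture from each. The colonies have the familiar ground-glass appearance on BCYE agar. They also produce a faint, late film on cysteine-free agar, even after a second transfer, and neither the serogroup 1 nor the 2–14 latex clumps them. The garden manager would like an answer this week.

I can't clear this tank yet. Some environmental L. pneumophila grow weakly without cysteine and also escape both latex reagents, so one isolate can be wrongly rejected twice. With these typical colonies, my entry will be "presumptive L. pneumophila, identification pending."

I'll submit well fluid for mip qPCR, or colonies for duplicate MALDI-MS, requiring at least one score above 2.00. Identification by either method confirms the species. This behavior is known from groundwater, and I don't know whether it extends to rainwater, so the species test has to decide.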